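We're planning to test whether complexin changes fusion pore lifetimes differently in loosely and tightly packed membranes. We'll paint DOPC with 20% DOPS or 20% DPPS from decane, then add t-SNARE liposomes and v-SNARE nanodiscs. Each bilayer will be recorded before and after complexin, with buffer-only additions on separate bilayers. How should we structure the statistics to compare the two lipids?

Drift during a recording is the usual concern with paired designs, and your buffer additions already account for it.

The harder issue is that your group labels describe starting mixtures. When one ingredient is poorly soluble in the delivery liquid, its label overstates the dose, and no statistical model can recover an unmeasured shortfall.

Decane carries DOPS well and DPPS badly. Your second group could be mostly DOPC, so an apparent packing effect might really reflect less negative charge. Nor can DOPS stand in for DPPS, since their packing is the comparison.

Make both groups from 30 mM aqueous suspensions. Add 1 µL of t-SNARE liposomes to 5 µL, and dry this over the aperture for an hour in a vacuum desiccator. Rehydrate from inside the cup, force a little buffer through the blocked hole, fill the cis side, and reseal using plain decane on a brush. Check separately that calcium stabilises synaptotagmin-1 pores only in the DOPS membranes, but still stabilises synaptotagmin-7 pores in the DPPS ones. Then take each bilayer's change in log lifetime as one observation, and test for an interaction between lipid and treatment.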